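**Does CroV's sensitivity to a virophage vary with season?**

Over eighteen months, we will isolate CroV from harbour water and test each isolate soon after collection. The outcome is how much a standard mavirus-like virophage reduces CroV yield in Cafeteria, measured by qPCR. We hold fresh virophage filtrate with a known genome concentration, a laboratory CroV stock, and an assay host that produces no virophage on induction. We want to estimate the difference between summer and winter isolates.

Free mavirus-like particles reportedly lose infectivity when frozen, whereas integrated copies can be reactivated from thawed cells. A frozen standard could thus retain its genome count yet make every isolate look insensitive. Repeatedly inducing the original source could instead confound season with changing virophage mixtures.

Before sampling, we will pass the filtrate through 0.22 µm filters twice and add it to the assay host without CroV. Following a week of passaging, cultures averaging 0.1–0.3 polymerase B copies per genome will be cloned by limiting dilution. Carriers will be cryopreserved, and one will become the standard after trial recovery and sequencing.

For each session, that clone will be revived and induced with laboratory CroV. Its filtered lysate will be amplified once in unmodified host, using multiplicities of 0.01 or less for virophage and 0.1 for CroV. The product will be double-filtered, refrigerated, and used within two weeks.

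Freezing damage and this shelf life both lack firm measurements, so every session will verify inhibition of laboratory CroV. Seasons will be compared by log reduction in yield relative to that control.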